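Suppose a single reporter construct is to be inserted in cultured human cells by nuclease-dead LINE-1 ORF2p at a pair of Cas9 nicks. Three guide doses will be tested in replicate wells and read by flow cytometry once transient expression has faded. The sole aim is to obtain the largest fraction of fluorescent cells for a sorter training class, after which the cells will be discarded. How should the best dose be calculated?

Fluorescent cells comprise those with exact junctions, E, and those with imperfect ones, I. Among N live cells, cytometry therefore measures F = (E + I)/N. When precision matters, F is insufficient: short primer binding sites at AAVS1 in HEK293T cells leave indels in about half of first-strand junction reads, calling for 30 nt sites and sequencing of both ends. For this class, however, either kind of cell serves equally well, so F is exactly the quantity wanted. Gate on live single cells, subtract the background of a control lacking ORF2p, average the replicates, and choose the dose with the highest F.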